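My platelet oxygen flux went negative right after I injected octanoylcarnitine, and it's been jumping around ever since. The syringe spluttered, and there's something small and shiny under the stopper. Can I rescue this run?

Probably, yes. You've almost certainly injected an air bubble, which releases oxygen and makes flux look negative.

1. Pause the stirrer briefly so the bubble rises, lift the stopper slightly, then reseat it slowly to push the air out through the capillary. Add a little warm medium if needed, noting the dilution.
2. Restart stirring and allow five to ten minutes for flux to settle.
3. The dose may have been short, so if you haven't uncoupled yet, repeat it from a syringe cleared of air, then continue once flux plateaus. If you have, skip the repeat and take maximal capacity from before the injection, since octanoylcarnitine can lower uncoupled flux in permeabilized platelets.

Keep the earlier data, exclude the disturbed stretch and flag the run. If flux still jumps with the bubble gone, restart with fresh platelets. Next time, fill the syringe slowly and expel a droplet with the needle upright before injecting.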